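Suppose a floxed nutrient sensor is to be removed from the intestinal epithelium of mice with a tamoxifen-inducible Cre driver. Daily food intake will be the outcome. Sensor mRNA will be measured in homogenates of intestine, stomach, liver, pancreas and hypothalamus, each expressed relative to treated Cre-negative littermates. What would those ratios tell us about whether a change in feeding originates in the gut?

Start with how a ratio arises. Let w be the share of a sample's target mRNA normally made by a given cell population, and let d be the fraction of that contribution lost after induction. If other cells are unchanged, the expected ratio is

R = 1 − wd.

If the population supplies 2% of the transcript and loses all of it, R is 0.98, well within ordinary qPCR variation. If the population is absent from the sample, w is zero and R is 1 whatever happens to it. A normal ratio therefore supports preserved bulk mRNA in that sample, but cannot establish specificity throughout the body.

Omitted sites are a real concern. Ucp1-CreERT2, a brown fat driver, can show Ai9 recombination in a small fraction of choroid plexus cells, though target deletion there has not been established. Whether this intestinal driver has any comparable site needs checking.

We thus want a readout that marks individual cells and does not depend on a short tissue list. Cross the exact driver to Ai9, with Cre-negative and uninduced controls, under the feeding study's age, housing and induction. Survey organs broadly by fluorescence, including small brain structures. Section positives, estimate the labelled fraction f, and name each extra site. This is a workable search, although the algebra does not prove that it outperforms qPCR in practice.

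Now f describes the reporter, which may recombine more easily than the sensor allele. That allele needs its own genomic PCR, with a detection limit L satisfying

L < f.

Establish L by diluting recombined DNA into unrecombined DNA. Then test each extra site in several treated Cre-positive and Cre-negative littermates, dissecting it before intestine to avoid carryover.

No product means no detectable deletion. It cannot distinguish reporter background from Cre activity that spares the sensor, so report the fluorescence too. A Cre-dependent product means deletion and should be reported. If the sensor could affect feeding from that site, use an independent driver or local deletion before crediting the gut alone.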